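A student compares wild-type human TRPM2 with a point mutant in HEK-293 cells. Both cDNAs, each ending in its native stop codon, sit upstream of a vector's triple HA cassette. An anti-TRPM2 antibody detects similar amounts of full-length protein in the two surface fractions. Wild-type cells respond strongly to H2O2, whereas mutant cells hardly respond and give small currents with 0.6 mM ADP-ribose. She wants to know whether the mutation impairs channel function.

**1. What does the essential first step, locating the end of translation, reveal?**

Both proteins end at the native stop codon. The HA cassette lies beyond it and is not translated, so these are untagged channels.

**2. When would this vector have complicated the interpretation?**

It would matter if the stop had been removed and the channel fused to all three repeats. That extension almost silences human TRPM2's H2O2 response and sharply cuts its ADP-ribose currents while allowing surface delivery. The remedy would be a stop immediately after the first HA copy, which brings back most activity. Her proteins have no extension, and her wild type responds well, so she has no reason to reclone.

**3. How should she proceed, and what can she conclude?**

She should make the ordinary comparison. For each cell, she divides peak current by capacitance, then compares mutant, wild-type and mock-transfected groups at identical pipette ADP-ribose and calcium. Lower current density with similar surface abundance means that the mutation impairs the function of channels already in the membrane.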